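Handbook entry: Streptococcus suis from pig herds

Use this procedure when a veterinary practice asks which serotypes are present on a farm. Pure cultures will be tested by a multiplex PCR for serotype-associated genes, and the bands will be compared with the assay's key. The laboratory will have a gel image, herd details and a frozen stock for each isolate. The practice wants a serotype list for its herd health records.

1. Record the band profile separately from the serotype, because PCR detects genes and serotype depends on antigens. In Listeria monocytogenes, some 4b and 1/2a strains give an ordinary 1/2b profile because their markers no longer match their antigens. That doesn't establish an error rate for this assay, but it is a reason to check.

2. Treat a call as provisional unless independent evidence supports it. Repeating the PCR or searching a genome for the same targets would reproduce any such mismatch.

3. Confirm with reference antisera for S. suis, starting with disease isolates and unfamiliar genotypes. O and H serology and core-genome clustering both correct the Listeria error, but clustering would need validation as a guide to serotype in this species.

4. If you cannot test everything, serotype single-colony cultures of each profile from each herd beside known controls. Repeat the test if controls fail.

5. Where results disagree, use the serological result and confirm the other isolates with that profile. Disagreement alone doesn't reveal its cause.

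6. Where they agree, keep PCR as the screen. Samples can miss uncommon clones, so report untested isolates as "serotype unconfirmed."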